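Dear Tomas,

Microbiologists who want to know how much hydrogen sulfide one enzyme makes often block it with aminooxyacetate. Sometimes the cultures then release more gas, probably because the compound also stops related enzymes that use sulfide up.

Ecologists meet something similar with BES, an inhibitor of methanogens. In oxygenated lake water it can boost methane from another source, possibly photosynthetic bacteria, so an unchanged rate could conceal a loss and a gain. In both fields, the answer is the sum of two actions.

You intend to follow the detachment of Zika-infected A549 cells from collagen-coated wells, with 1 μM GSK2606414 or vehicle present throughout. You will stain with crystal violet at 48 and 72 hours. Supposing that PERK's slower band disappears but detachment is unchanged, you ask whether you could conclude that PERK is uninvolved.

That inference needs the inhibitor to have changed only one thing. When a blocker also reaches an opposing process, a real contribution can cancel to nothing. Your counterpart to the sulfide consumers could be IRE1α, a second stress sensor. If PERK promotes detachment and IRE1α restrains it, you might dismiss PERK wrongly. Whether they do oppose each other is an open question.

What we know is that this drug partly reduces IRE1α phosphorylation in these infected cells at both your times, while sparing it at 24 hours. The reason is unsettled, and titration offers no selective dose. Add a 24-hour sample, and blot phosphorylated and total IRE1α alongside PERK at every harvest. ATF4 and spliced XBP1 die away too early to report on sensors that remain phosphorylated. If both sensors drop, conclude only that the drug left detachment unchanged, and repeat with PERK depleted.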